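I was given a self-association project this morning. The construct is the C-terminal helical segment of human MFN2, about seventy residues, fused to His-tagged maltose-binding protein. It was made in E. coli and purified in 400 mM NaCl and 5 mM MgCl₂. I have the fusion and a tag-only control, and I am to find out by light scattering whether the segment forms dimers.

Do I need a fresh preparation? MFN2 constructs containing the GTPase domain carry bacterial nucleotide through these buffers and arrive mostly paired, which is why they get high salt without magnesium. But my segment has no GTPase domain, so it has no nucleotide site to empty.

I will use the protein I have. I'll run gel filtration with light scattering at several loading concentrations, alongside the tag control, and compare the masses with the calculated monomer values. Dimers specific to the fusion can be read as association through the segment.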